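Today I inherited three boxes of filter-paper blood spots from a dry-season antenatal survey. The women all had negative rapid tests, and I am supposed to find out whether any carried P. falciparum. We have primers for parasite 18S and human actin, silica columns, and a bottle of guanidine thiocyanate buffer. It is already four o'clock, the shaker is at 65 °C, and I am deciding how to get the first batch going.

Parasite and human DNA respond differently to long lysis. If I leave these cooking until tomorrow, actin may improve while the little parasite DNA present becomes undetectable, and I would believe the negatives. So the cards stay dry tonight. In the morning I will lyse for one hour and go straight to the columns, including a low-density positive spot. If that fails, I cannot trust the batch's negatives. The evidence is narrow and the cause unknown, so I will test any timing change on three weak positives in duplicate, judging by 18S Ct.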